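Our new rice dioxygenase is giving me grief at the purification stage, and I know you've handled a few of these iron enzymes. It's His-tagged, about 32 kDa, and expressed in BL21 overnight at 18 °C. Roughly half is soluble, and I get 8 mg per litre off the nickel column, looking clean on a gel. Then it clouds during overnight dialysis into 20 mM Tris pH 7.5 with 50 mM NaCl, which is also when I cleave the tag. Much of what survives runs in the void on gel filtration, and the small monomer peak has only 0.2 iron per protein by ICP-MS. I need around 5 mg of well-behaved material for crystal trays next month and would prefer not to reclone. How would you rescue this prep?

I'd drop the low-salt dialysis first, and you shouldn't need to reclone. The likeliest problem is poor solubility at 50 mM NaCl, made worse by an empty metal site and overnight oxidation. Assuming it is a 2-oxoglutarate enzyme, 0.2 iron per protein is unsurprising after a nickel column, because the iron is loosely held.

1. Purify cold in 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP, moving the pH if it is within a unit of the cleaved protein's pI. Desalt straight after elution and stay near 1 mg/mL.
2. Screen small aliquots overnight at 50, 150 and 300 mM NaCl, with and without protease, and with and without 0.5 mM MnCl2 plus 1 mM 2-oxoglutarate. Spin, compare supernatants on a gel, and check the best by gel filtration, since clear samples can still be aggregated. This separates the effects of salt, cleavage and an empty active site.
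3. Cleave the bulk in the winning condition. If only cleaved samples cloud, leave the tag on, as plenty of proteins crystallise with it.
4. Look for nickel in your ICP-MS data, since it can occupy the iron site. If it is there, treat with 1 to 5 mM EDTA after the last nickel step and desalt before adding your chosen metal.
5. Run gel filtration in the lowest salt that kept it monomeric, concentrate towards 10 mg/mL with frequent mixing, and flash-freeze whatever you don't use immediately.

For trays, I'd use manganese with 2-oxoglutarate or N-oxalylglycine, which gives an air-stable complex. Keep some protein free of manganese for activity assays, adding fresh ferrous ammonium sulfate and ascorbate just before use. Don't put iron in an overnight dialysis, where it oxidises and can damage the protein.

If aggregation persists, try 50 mM each of arginine and glutamate, and go from lysis to gel filtration in one day with the tag on. Grow three or four litres, so that even 25% recovery gives you 6 to 8 mg.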